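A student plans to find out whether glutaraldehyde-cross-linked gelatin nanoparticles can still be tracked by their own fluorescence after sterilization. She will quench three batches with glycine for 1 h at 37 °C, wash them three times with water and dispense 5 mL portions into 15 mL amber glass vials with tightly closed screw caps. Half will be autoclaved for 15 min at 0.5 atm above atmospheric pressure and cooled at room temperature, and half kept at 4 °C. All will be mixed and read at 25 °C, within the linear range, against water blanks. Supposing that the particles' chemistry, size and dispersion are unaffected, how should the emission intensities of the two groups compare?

The two groups should give essentially the same emission intensity. The fluorescence comes from structures formed during glutaraldehyde cross-linking, so with chemistry, size and dispersion unchanged, the signal at a fixed temperature depends only on particle concentration.

Concentration could rise if water were lost in the autoclave, which would make the heated samples look brighter. However, even a 5% increase would require about 250 mg of water to leave each 5 mL portion, and these vials are tightly capped. At 0.5 atm above atmospheric pressure, the temperature is about 111 °C, and saturating the 10 mL headspace takes roughly 9 mg of water, or 0.2% of the sample. That vapour condenses on cooling and is returned to the suspension by mixing. The steam surrounding the vials also leaves little drive for drying.

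Evaporation is therefore far too small to matter. The autoclaved and refrigerated samples should match within ordinary measurement scatter, and the sterilized particles should remain just as easy to track by their own fluorescence.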